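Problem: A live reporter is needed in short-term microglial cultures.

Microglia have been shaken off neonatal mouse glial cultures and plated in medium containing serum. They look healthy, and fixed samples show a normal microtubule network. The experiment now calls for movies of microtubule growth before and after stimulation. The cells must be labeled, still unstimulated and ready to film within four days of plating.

Transduce with single-stranded AAV-DJ at an MOI of 5 × 10^4, and record two days later. Use the CBh promoter to express a plus-tip-binding peptide fused to eGFP.

Explanation: AAV is often dismissed because microglia are considered resistant and single-stranded genomes slow. However, susceptibility varies with capsid and culture setting. Here, standard DJ gives weak, uniform labeling without detectably inducing inflammatory markers. Evolved capsids, self-complementary packaging, mRNA and week-long incubations are normally unnecessary.

Dose: Multiply the cell count by 5 × 10^4 and divide by the titer in genomes/mL to obtain milliliters of stock.

If cells look dim: Take a five-minute movie. If separate comets can be followed, leave the dose alone.

If cells seem activated: Measure Il1b, Nos2 and Ptgs2 against untreated cells, including an LPS positive control. Normal values do not exclude an interferon response.

If few cells express: Success varies between laboratories, so test every lot at one-third, one and three times the dose, counting labeled cells. Turn to mRNA or specialized capsids if this fails, or for adult, human or serum-free cultures.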